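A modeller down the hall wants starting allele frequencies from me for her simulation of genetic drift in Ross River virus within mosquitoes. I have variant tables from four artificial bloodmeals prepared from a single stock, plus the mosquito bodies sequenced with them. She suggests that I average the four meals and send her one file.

Averaging could seed her simulation with alleles that never existed. Any one blood batch might carry surplus rare G>U calls, probably oxidative, however the libraries were fragmented. First I will compare all twelve substitution rates across meals and bodies, at equal depth and in genome orientation, taking X>Y as Y counts over total coverage at consensus X sites. If scattered G>U stands out only in meals, she gets frequencies from unaffected meals or the sequenced stock. Support for this artifact is slim, so I will average as planned if the spectra agree.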